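A result can survive every repeat and still depend on a choice that all the repeats share. In assays of fusion between two vesicle populations, swapping which one carries the fluorescent probes can turn a strong signal weak, possibly because dyes transfer without fusion. Replicates of one arrangement agree regardless.

Similarly, the neural network layer that best matches a brain region can recur across listeners, yet change with the scoring metric, because one metric reweights the network's features and another doesn't. Adding listeners leaves that choice untested.

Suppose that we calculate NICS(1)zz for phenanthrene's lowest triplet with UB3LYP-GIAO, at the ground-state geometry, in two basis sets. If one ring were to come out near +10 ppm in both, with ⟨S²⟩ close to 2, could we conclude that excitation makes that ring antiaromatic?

The two basis sets share one functional, as the replicates share a probe arrangement and the listeners a metric, so their agreement leaves its influence unmeasured. In naphthalene and anthracene triplets, UB3LYP runs about 10–30 ppm more positive than full π-space CASSCF, despite negligible spin contamination. The reason is unknown, and for phenanthrene the bias is only a suspicion, but it would suffice to make a nonaromatic ring read +10.

The conclusion therefore has to wait. Unlike the two parallels, this case offers a preferred reference. Run state-optimized CASSCF-GIAO with fourteen π electrons in fourteen orbitals, and see whether the ring stays clearly positive. Failing that, run UHF-GIAO, which tends to err the other way, with the same geometry and basis. Keep the label if both methods support it. If modest values fall either side of zero, give both and call the ring probably nonaromatic.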